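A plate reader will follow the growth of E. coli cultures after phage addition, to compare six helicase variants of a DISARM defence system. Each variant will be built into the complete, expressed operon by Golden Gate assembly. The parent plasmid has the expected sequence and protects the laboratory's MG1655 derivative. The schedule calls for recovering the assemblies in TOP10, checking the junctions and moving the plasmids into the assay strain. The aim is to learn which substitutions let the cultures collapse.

A hasty result could label a dispensable residue essential, because a culture also collapses when its operon is broken somewhere else.

Consider how a plasmid reaches the well. An assembly contains correct molecules and some defective ones. The number of colonies of each kind is proportional to the number of molecules taken up, multiplied by the chance that a recipient grows. If active defence harms the host, that chance can approach zero for correct molecules, and even rare defects will dominate the plate. Higher competence increases uptake of both kinds, and later transfer repairs nothing. The first host therefore matters most, which leads to these steps.

1. Choose a strain known to keep the wild type intact and active, here the MG1655 derivative. Without one, you would transform a wild-type assembly into several strains and compare the fractions of intact, protective clones.
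2. Make and verify each substitution in a plasmid carrying only the helicase gene.
3. Amplify that gene, and the remaining plasmid in two pieces, with compatible Golden Gate ends. Gel-purify and assemble them, preparing a wild-type reaction too.
4. Transform directly into the chosen strain, then recover and select normally.
5. Sequence several entire plasmids per construct, since junction checks miss distant damage. Store verified clones in that strain.
6. Compare variants with wild type, empty vector and a helicase deletion in at least three biological replicates. Confirm the curves by plaque assay, where fold protection is the empty-vector titre divided by the test-strain titre.

The same reasoning explains failures. Varied damage in both mutant and wild type suggests intolerance, so switch hosts early. Damage confined to a mutant implicates its substitution, while one recurring error implicates a template or primer.

This selection mechanism is plausible but untested, and the evidence is narrow. Sequencing wild-type assemblies recovered in TOP10 would show whether that strain has trouble with your system.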